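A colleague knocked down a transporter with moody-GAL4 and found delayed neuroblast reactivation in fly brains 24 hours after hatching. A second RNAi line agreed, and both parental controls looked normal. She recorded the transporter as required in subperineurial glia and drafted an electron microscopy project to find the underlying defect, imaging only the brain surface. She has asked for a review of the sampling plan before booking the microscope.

The choice of the surface rests entirely on moody-GAL4, which at this age labels most subperineurial glia but also nearly half of neuropil glia. The defect could lie in either or both, and her RNAi lines share that ambiguity. Evidence for these proportions is limited, so she should cross her stock to UAS-histone-RFP, stain matched brains for Repo, classify glia by position, and count each subtype's labeled fraction through whole hemispheres. If neuropil glia are substantially labeled, she should sample them too, unless a knockdown that spares them reproduces the delay.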